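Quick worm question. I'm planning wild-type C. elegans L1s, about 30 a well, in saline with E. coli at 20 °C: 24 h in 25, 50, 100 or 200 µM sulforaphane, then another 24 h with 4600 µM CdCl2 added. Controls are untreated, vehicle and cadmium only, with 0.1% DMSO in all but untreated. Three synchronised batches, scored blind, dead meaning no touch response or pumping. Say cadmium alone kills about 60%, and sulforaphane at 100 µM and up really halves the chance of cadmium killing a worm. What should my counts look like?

Let's start with one well of 30 worms. If cadmium kills 60%, we get 18 dead and 12 alive. Halving each worm's chance of death takes us to 30%, or 9 dead and 21 alive. Now we ask whether anything else in the well would move those counts.

Sulforaphane is a reactive isothiocyanate, and our larvae sit in it for 48 hours, so it could kill some itself. Without a sulforaphane-only arm, we would read that as weaker protection. But to cancel the benefit, it would have to kill about 43% of the worms that would otherwise survive. Even a 10% toll would only move us from 9 dead to about 11. Worms generally tolerate much higher bath concentrations than cultured cells because their cuticle limits uptake, so heavy killing is unlikely here. A look at the 200 µM wells before adding cadmium would reveal gross toxicity.

We could also lose worms to two days in liquid or to the solvent. However, they have food, 0.1% DMSO is well tolerated, and the cadmium-only wells contain the same amount. A background mortality of a few percent would add less than one death per well, and our untreated and vehicle wells will measure it.

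So we should see roughly 0 to 1 dead per untreated or vehicle well, about 18 with cadmium alone, and about 9 at both 100 and 200 µM. That is survival rising from 40% to 70%. The 25 and 50 µM wells will probably fall between 9 and 18 dead, although our assumption doesn't fix their values. Counting chance alone gives a standard deviation of about 2.5 to 2.7 worms, so most cadmium-only wells should have 13 to 23 dead and most protected wells 4 to 14, with the difference clear across the three batches.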